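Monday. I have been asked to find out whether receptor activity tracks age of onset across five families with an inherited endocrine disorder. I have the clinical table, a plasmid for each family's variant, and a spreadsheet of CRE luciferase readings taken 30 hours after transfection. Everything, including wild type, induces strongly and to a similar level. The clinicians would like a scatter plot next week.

The plot will only be as good as its activity axis. Wild type is already strong, and after 30 hours of overexpression all six constructs could be pressed against the same upper limit. That could erase a severalfold spread, and I would wrongly tell the clinicians that activity is unrelated to onset.

I need new readings before the weaker constructs catch up. I'll use 100 ng receptor and 100 ng reporter per well in 24-well plates and harvest at 9 hours. That time is only a lightly tested starting point, so if I get near-background signals I'll push it later. I'll also run a 24-hour series, doubling receptor DNA from 6 ng, with fixed reporter and empty vector as filler, to see where each curve flattens.

For each condition separately, I'll divide by the matching empty vector signal and then by wild-type induction. I'll plot ratios from one condition where everything is above background and still rising, once a blot shows comparable protein there. Time and dose go in the axis label.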